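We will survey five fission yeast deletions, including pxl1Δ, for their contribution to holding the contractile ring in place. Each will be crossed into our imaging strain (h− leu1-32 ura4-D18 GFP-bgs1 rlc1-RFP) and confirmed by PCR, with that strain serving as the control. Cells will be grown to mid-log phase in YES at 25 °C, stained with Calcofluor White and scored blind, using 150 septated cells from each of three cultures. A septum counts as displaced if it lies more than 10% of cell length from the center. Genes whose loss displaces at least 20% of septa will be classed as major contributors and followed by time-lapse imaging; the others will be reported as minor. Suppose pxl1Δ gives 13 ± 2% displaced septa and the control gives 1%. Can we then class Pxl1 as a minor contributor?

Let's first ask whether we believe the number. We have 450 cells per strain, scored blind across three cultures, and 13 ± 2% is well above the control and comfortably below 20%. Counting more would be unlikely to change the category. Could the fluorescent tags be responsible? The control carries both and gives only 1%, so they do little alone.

Would that control reveal a tag that made rings more stable? It could not, because almost all its septa are centered already. Such an effect would appear only in a mutant, where it would shrink the defect, so sharing the tag between strains does not cancel it. This matters here because Bgs1 builds the primary septum and helps hold the ring in place. We have altered a protein in the very process we are scoring.

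Reasoning shows that masking is possible, but it cannot give the direction or size of a tag's effect. That has emerged only from experiment, and the evidence so far is limited. GFP-Bgs1 partly suppresses the ring sliding and septation defects of pxl1Δ, and with untagged Bgs1 roughly a third of septa can be displaced. Why it helps is unproven, and other constructs may behave differently. Our 13% is therefore probably an underestimate, possibly by enough to change the class.

We should not class Pxl1 as minor on this result. Calcofluor needs no fluorescent protein, so we can score untagged pxl1Δ and wild-type siblings beside the tagged pair, again using 150 septated cells from each of three cultures. We then apply the 20% threshold to the untagged deletion, and do the same for the other four genes before calling any of them minor.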